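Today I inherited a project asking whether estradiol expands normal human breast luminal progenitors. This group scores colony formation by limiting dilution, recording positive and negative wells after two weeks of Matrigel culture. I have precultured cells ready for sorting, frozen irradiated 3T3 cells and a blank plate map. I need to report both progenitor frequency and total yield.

These data arise in two stages. Cells first experience the hormone in a gel, and then dilution plates reveal what fraction can form colonies. Anything that raises that fraction in vehicle gels carries through to the score. Fibroblasts can nearly double it themselves, so using them throughout could bury a twofold estradiol response. I will reserve them for scoring and seed the gels densely enough for progenitors to persist alone.

1. I will measure input frequency immediately after sorting.
2. In a 96-well plate, I will set 50 µL of phenol red-free, growth factor-reduced Matrigel per well and add 50,000 progenitors.
3. They get seven days in phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. They then get seven extract-free days with ethanol, 10 nM estradiol, estradiol plus 500 nM fulvestrant, or fulvestrant alone. Feeding every two to three days seems sensible, though it is untested.
5. I will dissociate, count and plate identical dilution series on feeders.

At each dilution, frequency is −ln(fraction of negative wells) divided by epithelial cells per well, and I will fit all dilutions together. Absolute expansion is (final frequency × cells recovered) / (input frequency × cells seeded). A higher frequency need not mean a higher yield.

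Vehicle far above input would suggest background stimulation. Fulvestrant should erase the gain. If it drops frequency below vehicle, I will check viability and consider residual estrogen in the Matrigel.

Spare established gels get 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or vehicle. I will read PGR, GREB1, H19 and ESR1 together, possibly also on treatment day seven. PGR generally climbs, but flat PGR and TFF1 would not by themselves condemn a culture.

Support for this design is limited and inconsistent between labs. I will pilot survival first and repeat the arms with 200,000 feeders at unchanged epithelial density to see whether masking occurs here.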